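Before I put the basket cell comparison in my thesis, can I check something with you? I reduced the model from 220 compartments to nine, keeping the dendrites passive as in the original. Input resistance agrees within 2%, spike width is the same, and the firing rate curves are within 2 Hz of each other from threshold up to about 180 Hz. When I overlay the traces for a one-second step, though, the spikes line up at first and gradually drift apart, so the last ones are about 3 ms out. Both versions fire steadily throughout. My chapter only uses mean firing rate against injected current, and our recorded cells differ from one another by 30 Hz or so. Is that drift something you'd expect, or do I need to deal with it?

Yes, that drift is expected, and you do not need to fix it. Reducing the model slightly changes the load the dendrites place on the soma, so each interspike interval differs by a tiny amount, and those differences add up during steady firing. An offset of 3 ms after one second amounts to a rate difference of about 0.3%, or 0.3 Hz at 100 Hz.

Your chapter depends on mean firing rate, and agreement within 2 Hz is well inside the roughly 30 Hz spread among your recorded cells. The matching input resistance and spike width support the reduction too.

Show the overlaid firing rate curves and add a sentence such as, "The nine-compartment model reproduced the full model's firing rates within 2 Hz from threshold to approximately 180 Hz, with spike times drifting by about 3 ms over a one-second step." The comparison is ready to go in.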